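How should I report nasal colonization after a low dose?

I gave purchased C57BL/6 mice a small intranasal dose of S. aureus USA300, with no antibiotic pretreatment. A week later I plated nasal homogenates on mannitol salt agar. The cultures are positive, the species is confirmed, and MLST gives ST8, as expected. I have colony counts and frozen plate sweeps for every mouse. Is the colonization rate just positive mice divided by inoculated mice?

Best answer: That gives you ST8 carriage of unconfirmed origin. Purchased mice can arrive with their own S. aureus, including ST8, and the seven conserved genes used in MLST cannot separate it from yours. Residents may also keep your strain out, so complete failure can look like complete success.

Streak out the sweeps and sequence the spa repeat region of random colonies alongside your stock. Fourteen colonies per mouse will catch a 20% minority about 95% of the time. A different spa type points to another strain. Because you have no baseline cultures, confirm matches by whole-genome comparison or a validated strain-specific marker. Then divide mice with confirmed inoculum by mice inoculated.

Next time, take nasal and fecal cultures from every shipment before dosing, and save any isolates. Exclude or separate carrier cages, and keep sham controls from that shipment in their own cages.

The evidence for ST8 residents comes from one facility, and exclusion was inferred, so only typing will tell you whether your mice are affected.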